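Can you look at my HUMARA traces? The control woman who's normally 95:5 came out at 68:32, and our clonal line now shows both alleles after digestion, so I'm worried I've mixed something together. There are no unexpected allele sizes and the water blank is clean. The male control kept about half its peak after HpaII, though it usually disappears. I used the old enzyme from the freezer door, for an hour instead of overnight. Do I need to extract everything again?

No, keep your DNA. From your description, this is almost certainly incomplete HpaII digestion. The male's single X is unmethylated at this locus and should be cut, so his surviving peak shows that the digest fell short. Uncut active X would also pull your 95:5 control towards 50:50 and restore the clonal line's second allele. With no foreign alleles and a clean blank, mixing is unlikely.

Repeat with fresh HpaII and its recommended buffer, using about 200 ng of DNA and 10 to 20 units in 20 to 50 µL, overnight at 37°C. Keep the enzyme below a tenth of the volume, run mock digests alongside, and inactivate at 80°C for 20 minutes before PCR.

Try the three controls first. The male peak should vanish, the clonal line should show one allele, and the woman should return to about 95:5. Then redigest every sample from that batch, since those ratios can't be reliably corrected.

If the male peak persists, clean up the existing DNA by column or ethanol precipitation to remove inhibitors, and add a second dose of enzyme partway through. Store the new tube in a cold block at the back of the freezer, where the temperature is steadier.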